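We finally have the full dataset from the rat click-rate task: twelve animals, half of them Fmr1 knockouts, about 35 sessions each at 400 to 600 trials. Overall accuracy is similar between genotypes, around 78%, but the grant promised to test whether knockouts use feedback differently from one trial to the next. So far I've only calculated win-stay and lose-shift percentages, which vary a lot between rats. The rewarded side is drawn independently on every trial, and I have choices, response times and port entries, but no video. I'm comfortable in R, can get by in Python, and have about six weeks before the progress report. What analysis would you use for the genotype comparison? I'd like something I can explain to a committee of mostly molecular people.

I'd fit a logistic regression to each rat's engaged choices, then compare feedback weights between genotypes. Disengaged rats can stick to one side, so pooling trials can make switching after errors look like repeating, or mimic a genotype difference.

1. Using glm in R, predict rightward choice from click-rate difference, session intercepts, and rewarded and unrewarded choices seven trials back (each +1 right, -1 left, otherwise 0). Flat, positive error weights, or repetition growing over consecutive errors, suggest disengagement.
2. Label engagement with a GLM-HMM (Python's ssm), comparing one to four states on held-out sessions. If one suffices and neither sign appears, keep all trials.
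3. Refit on trials over 80% likely to be engaged (the steep psychometric state), keeping the original lags. Splitting can itself create switching, so check against simulated rats without history effects.
4. Compare both previous-trial weights with Welch's t-tests, Holm-corrected. Report pooled weights, time engaged and confidence intervals, since six rats per group will only reveal large differences.

Show the committee one dot per rat, plus psychometric curves split by previous choice and outcome: "Given identical clicks, how much does the last result sway an attentive rat?" Post-error slowing makes a good secondary analysis.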